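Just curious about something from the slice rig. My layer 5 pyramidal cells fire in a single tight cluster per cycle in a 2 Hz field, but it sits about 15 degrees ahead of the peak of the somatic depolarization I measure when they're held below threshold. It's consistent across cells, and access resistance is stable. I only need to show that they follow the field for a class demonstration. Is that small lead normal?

Yes, that's normal. At 2 Hz, 15 degrees is only about 21 ms. A cell fires when the rising depolarization crosses threshold, which is usually before the peak, and adaptation and the afterhyperpolarization make later spikes less likely. A tight cluster at a consistent phase is just what you want for showing that the cells follow the field.

For the class, show the spikes above the field waveform, with a phase histogram from 30 to 60 seconds each of field off and field on. Use enough holding current to keep the cell firing slowly without the field, so students can watch scattered spikes fall into step when you switch it on.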